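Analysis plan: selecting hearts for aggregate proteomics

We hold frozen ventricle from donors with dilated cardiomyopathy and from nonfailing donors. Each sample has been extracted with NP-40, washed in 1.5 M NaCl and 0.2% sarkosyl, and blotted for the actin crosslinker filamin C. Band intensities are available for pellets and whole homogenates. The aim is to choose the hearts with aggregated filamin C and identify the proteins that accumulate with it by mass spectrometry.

Selection will not use the existing pellet ranking. Those washes leave actin behind, probably with functional filamin C attached. Loss of that large pool could outweigh a gain in scarce aggregates, so choosing the strongest bands could exclude the hearts we want.

We will prepare a stringent fraction at 0–4 °C in 50 mM HEPES, pH 7.5, always keeping the pellet.

1. Lyse a 10% homogenate in 0.5% Triton X-100 and spin at 20,000 × g for 20 minutes. Resuspend and repeat.
2. Wash twice in 1.6 M sucrose with 0.5% Triton. From this step onward, spin at 130,000 × g for 45 minutes.
3. Incubate for 16 hours in 1 M NaCl with 40 units/mL DNase I, 20 mM magnesium chloride and 30 mM calcium chloride. Spin, then wash without DNase.
4. Wash twice in 0.5% sarkosyl.
5. Dissolve in 8 M urea with 1% SDS.

The decisive check comes first, on pilot tissue. Actin must be undetectable in the final pellet while a known aggregate remains. We will strengthen the washes if actin persists and ease them if the aggregate disappears. Aggregate recovery alone is insufficient, because mild washes also achieve it.

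We will then blot homogenate, mild pellet and stringent pellet from every heart. If stringent bands are too faint to quantify, a blinded reader will score them as present or absent, and we will compare proportions between groups. Stringent pellets from positive hearts and matched negative hearts will go to proteomics.

We will also test whether positive hearts have weaker mild pellet bands, overall and within each diagnosis. With unchanged totals, this would fit a shift from functional to aggregated protein without proving it.

Evidence for such reversals is narrow, and actin binding is an inferred cause, so filamin C may behave differently. Stringent washing also loses some true aggregates, so negative hearts will not be described as aggregate-free.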